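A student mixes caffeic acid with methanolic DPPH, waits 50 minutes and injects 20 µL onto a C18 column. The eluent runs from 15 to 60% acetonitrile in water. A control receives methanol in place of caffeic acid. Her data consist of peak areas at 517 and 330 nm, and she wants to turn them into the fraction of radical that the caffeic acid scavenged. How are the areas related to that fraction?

The detector sees only radical that survives both the vial and the column. Let C be the starting concentration and x the concentration scavenged. The aqueous separation reduces a further amount to DPPH-H, which we approximate as a fixed loss L. With response factor k, the 517 nm areas are:

Control area = k(C − L)

Sample area = k(C − x − L)

The usual calculation, 100 × (control area − sample area)/control area, therefore returns 100x/(C − L). She wants 100x/C, so her answer is inflated by C/(C − L).

Suppose L is 0.25 mM. At plate concentrations of 0.05–0.2 mM, no peak survives. At 0.5 mM, inhibition is doubled, while at 2.5 mM the factor is about 1.1. Thus C must greatly exceed L.

However, L varies, grows with water content and can reach 1 mM, so she needs an experimental sign that C is large enough. Lost radical appears as DPPH-H. The radical/DPPH-H ratio consequently rises with C while the fixed loss dominates, and levels off once that loss matters little. This gives the procedure:

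1. She injects DPPH without antioxidant at six evenly spaced levels from 0.5 to 3 mM, keeping her gradient and 20 µL volume. She omits acid, which disrupts the separation.
2. She plots the radical's 517 nm area divided by the 330 nm area of the earlier DPPH-H peak.
3. Having excluded detector saturation, she takes C from the plateau. About 2.5 mM is plausible, but the evidence is narrow, so each column, gradient and injection volume needs its own test.
4. For that level, she combines 3 mM DPPH and 3 mM caffeic acid at 5:1, diluting the antioxidant until the remaining radical falls within her calibration.
5. For absolute inhibition, she first converts each area to area/k + L, taking L from the calibration's concentration-axis intercept. R² cannot reveal this offset.

Two predictions provide checks. Inactive flavone has x = 0, so mixing should alter neither peak. With C well above L, a less aqueous start should barely shift inhibition.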